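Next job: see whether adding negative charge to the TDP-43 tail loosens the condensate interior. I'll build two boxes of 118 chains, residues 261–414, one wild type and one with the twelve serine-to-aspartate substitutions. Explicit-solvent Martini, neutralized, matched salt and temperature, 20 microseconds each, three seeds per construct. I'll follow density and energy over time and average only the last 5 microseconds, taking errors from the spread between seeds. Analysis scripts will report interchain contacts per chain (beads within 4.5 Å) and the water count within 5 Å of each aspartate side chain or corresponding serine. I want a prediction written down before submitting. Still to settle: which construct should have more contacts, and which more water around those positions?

The wild-type tail has few charged residues and holds together through many weak aromatic, hydrophobic and polar contacts. Twelve substitutions add twelve negative charges per chain, or 1,416 across the box. Counterions and salt will screen these, but the Debye length is roughly 8 Å at physiological salt, and neighbouring chains in a condensate come closer than that. The substituted segments should therefore repel one another, and burying their charges will cost solvation energy. Both effects favour a more swollen, wetter interior.

Could the difference just be a product of coarse-graining? Martini has no directional hydrogen bonds, and each standard water bead represents four molecules, so it can't describe real hydration shells. That would matter if my prediction depended on hydrogen-bond geometry or a subtle difference between similar side chains. Here it depends on charge repulsion and on an ionized group preferring water more strongly than a hydroxyl does. The model represents both, and an atomistic description should push in the same direction. The missing detail affects the size of the difference, but it gives me no reason to expect a reversal.

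I'll report water as bead counts and treat both measures as comparisons between constructs, since their absolute values depend on bead sizes and these tight cutoffs. The density and energy traces will show whether the last 5 microseconds are settled, and the spread among the three seeds will show how well the gap is resolved. I won't predict a percentage.

My prediction for the record is that wild type will have more interchain contacts per chain, while the twelve-aspartate construct will have more water around the substituted positions, consistent with a looser condensate interior.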